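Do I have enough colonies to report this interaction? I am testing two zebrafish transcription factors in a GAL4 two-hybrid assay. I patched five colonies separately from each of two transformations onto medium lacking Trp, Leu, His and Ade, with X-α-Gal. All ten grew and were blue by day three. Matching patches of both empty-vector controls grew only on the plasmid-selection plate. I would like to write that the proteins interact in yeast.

Yes, you have enough. Small samples cause trouble when a real interaction turns on the reporters in only a minority of colonies, perhaps 5–20%. A handful can then all fail by chance, so blank or sporadic results call for scoring 50–100 colonies one by one. Every one of your colonies responded, in both transformations, and your controls stayed off. You have no negative to explain and no rare signal to separate from background. Report the interaction as a two-hybrid positive, give the counts, and show the control patches alongside it.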